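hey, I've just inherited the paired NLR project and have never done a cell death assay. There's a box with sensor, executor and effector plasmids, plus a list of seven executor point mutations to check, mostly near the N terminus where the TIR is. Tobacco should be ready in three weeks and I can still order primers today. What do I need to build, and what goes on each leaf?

Build the seven mutations individually in the full-length executor, plus a TIR catalytic glutamate to alanine mutant as your inactive control. Also clone the TIR region alone from wild type and each TIR mutant, because the overexpressed full-length pair can still kill despite a TIR defect. Residues 1 to 250 work for RPS4, but try two or three endpoints for another executor. Today, order the fragment primers, mutagenesis primers for those eight and enough sequencing primers to cover the gene, checking the list's numbering against your actual clone. Send the inherited plasmids for whole-plasmid sequencing too. You need all three genes and the fragments in binary vectors with plant promoters, plus GFP or empty vector as filler. Tag the executor and fragments at the C terminus, because N-terminal tags can disturb TIR function.

Allow two weeks for cloning and the third for getting each plasmid into Agrobacterium GV3101. If you can borrow a plant, try the wild-type trio early, since everything depends on that working.

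Each full-length test leaf gets sensor, effector and wild-type executor as the positive control, the same mix with the catalytic mutant as the negative, and two to four mixes with your test mutants. On separate leaves, run the wild-type mix with each component left out in turn, and each mutant with sensor but no effector. Some executors kill on their own when overexpressed, so lower the dose if yours does. Fragment leaves get each mutant fragment alone, beside the wild-type fragment and GFP. Skip these if no wild-type fragment kills reliably.

Resuspend overnight cultures in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone, mix to a final OD600 of 0.2 per strain, and leave for two hours. Use filler to keep the total equal. With a needleless syringe, press coin-sized, well-separated patches into the undersides of expanded leaves on four- to five-week-old plants, and outline them with a marker. Practice with water first. Use six leaves per mutant, rotate positions, and run it three times, so sow more plants weekly.

Keep plants near 22°C and score blind from 0 to 5 on days two through five. Blot spare patches at 24 to 36 hours, because a green patch could just mean missing protein. Reduced death with normal protein in either format counts as impaired, though a defect seen only in the fragment needs a genetic check to show it matters in the plant. Before calling any mutant normal, retest it beside wild type at executor ODs of 0.05 and 0.02, since high expression can hide partial defects.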